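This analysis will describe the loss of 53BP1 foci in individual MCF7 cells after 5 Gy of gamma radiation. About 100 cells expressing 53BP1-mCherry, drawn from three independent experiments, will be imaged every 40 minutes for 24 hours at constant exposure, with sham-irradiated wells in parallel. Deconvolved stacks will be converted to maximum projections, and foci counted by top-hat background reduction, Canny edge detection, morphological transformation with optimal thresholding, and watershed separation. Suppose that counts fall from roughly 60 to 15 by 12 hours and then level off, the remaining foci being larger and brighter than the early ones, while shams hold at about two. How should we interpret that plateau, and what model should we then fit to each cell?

Shams establish the background count, but they lack bright foci, so an automatically chosen threshold may behave differently in irradiated nuclei and its errors need not cancel. For noise to explain the plateau, however, it would have to add about 13 objects per nucleus. Noise produces small, marginal detections, whereas these foci are large and bright. A threshold raised by bright foci would instead hide dim ones, lowering the late count. Reanalysing a subset at nearby thresholds would show how much the fitted rates move.

Early and late images also differ in crowding. Sixty foci overlap more in projection than fifteen, so the peak is probably undercounted and the half-life somewhat overestimated. This error shrinks as foci clear and cannot reasonably produce a flat count for twelve hours.

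The plateau is best read as a real population of persistent foci, consistent with slowly repaired or unrepaired damage, although each focus need not represent one open break. Each cell should be fitted from its peak with an exponential plus a constant, N(t) = A·exp(−kt) + C, with t measured from that peak. Report ln(2)/k as the half-life of the resolving foci and C as the persistent count, about 13 above sham. Forcing decay to zero would inflate the half-life, and a second exponential would be poorly constrained by a flat tail.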